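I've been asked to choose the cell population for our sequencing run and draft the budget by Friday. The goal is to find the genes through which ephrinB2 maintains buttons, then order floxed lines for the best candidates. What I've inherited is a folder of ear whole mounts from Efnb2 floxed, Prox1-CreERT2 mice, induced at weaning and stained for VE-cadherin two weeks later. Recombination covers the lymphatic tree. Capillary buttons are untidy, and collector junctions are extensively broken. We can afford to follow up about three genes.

The routine choice would be to sequence mutant capillary cells and chase the strongest changes, but that assumes their untidy buttons reflect their own loss of ephrinB2. Deleting it in collectors while sparing capillaries can also disorder buttons within a fortnight, with no extra insult. I could spend all three mouse lines on responses to collector failure.

So my first budget item is sparse deletion. I'll lower the tamoxifen dose, verify gene loss in labeled cells, and confirm healthy collectors. Then I'll compare button length, spacing and orientation per mouse against treated control littermates. If deleted capillary cells are still abnormal, those are the cells to sequence. If they look normal, collectors become the better investment.

I'll also request Pdgfb-CreERT2 ears, with a reporter to confirm capillary sparing. Disordered buttons there would show that our existing images cannot establish a local role, though one could coexist. Those spared capillaries mustn't become my normal sequencing reference.

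The indirect effect rests on images, and poor flow is unproven, so I'll include an earlier harvest and tracer drainage.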